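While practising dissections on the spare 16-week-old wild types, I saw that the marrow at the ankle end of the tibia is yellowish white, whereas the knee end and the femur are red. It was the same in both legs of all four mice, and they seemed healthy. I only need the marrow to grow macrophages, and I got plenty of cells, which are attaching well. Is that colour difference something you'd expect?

Yes, that's exactly what you'd expect in a healthy 16-week-old mouse. The distal tibia, from about where the fibula joins it down to the ankle, fills with fat cells in the first weeks of life and stays that way. This is called constitutive marrow adipose tissue, and you'll see the same pale marrow in the tail vertebrae. The proximal tibia and femur are red because they are still mostly making blood cells.

It makes no difference to your macrophages. Nearly all the progenitors come from the red marrow, and the fat cells float when you spin the suspension, so they leave with the supernatant. Next time you can cut the tibia at about the fibular junction and lose very little yield, which also gives you a wider opening for flushing or spinning out the marrow. If you see a greasy film after centrifuging, aspirate it first so it doesn't settle back onto the pellet.

With plenty of cells attaching well, just carry on with your usual M-CSF feeds, and you should have macrophages at around day seven.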